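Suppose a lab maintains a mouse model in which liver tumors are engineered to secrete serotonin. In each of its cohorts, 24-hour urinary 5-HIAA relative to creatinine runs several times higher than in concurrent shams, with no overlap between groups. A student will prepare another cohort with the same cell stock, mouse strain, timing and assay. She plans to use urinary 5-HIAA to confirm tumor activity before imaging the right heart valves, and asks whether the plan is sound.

Question 1. When can urinary 5-HIAA give the wrong impression of a model like this?

It misleads when it stays close to control values although the model is working. This can happen in male C57BL/6 mice five weeks after liver implantation of B16F0-Tph1 melanoma cells, where urinary serotonin can rise and the right heart valves enlarge with little change in 5-HIAA. The cause is unknown. Measuring serotonin in the same 24-hour urine and comparing log(serotonin/creatinine) with concurrent shams can reveal the missed difference. Findings vary from lab to lab, so each lab should check which marker separates its own groups.

Question 2. Which fact decides whether that concern applies to the student?

In her lab's model, 5-HIAA separates tumor-bearing mice from shams by a wide margin in every cohort. That is a clear and reproducible rise, which is just what such a check looks for. She is also keeping the cells, strain, timing and assay the same, so the lab's experience applies directly to her animals. The danger of discarding a model because its marker never responds does not arise here. She could add serotonin at little cost, but she does not need it to answer her question.

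Question 3. How should she run and interpret the test?

She should follow the lab's usual procedure. That means collecting 24-hour urine from each mouse in an individual metabolic cage, with shams sampled at the same time, and storing and preparing the samples as before. She then measures 5-HIAA and creatinine, divides the first by the second for each animal, and compares the groups. The urine result speaks to tumor activity, while the imaging will show what has happened to the valves. If the familiar rise appears, she should conclude that the tumors are secreting and go ahead with imaging.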